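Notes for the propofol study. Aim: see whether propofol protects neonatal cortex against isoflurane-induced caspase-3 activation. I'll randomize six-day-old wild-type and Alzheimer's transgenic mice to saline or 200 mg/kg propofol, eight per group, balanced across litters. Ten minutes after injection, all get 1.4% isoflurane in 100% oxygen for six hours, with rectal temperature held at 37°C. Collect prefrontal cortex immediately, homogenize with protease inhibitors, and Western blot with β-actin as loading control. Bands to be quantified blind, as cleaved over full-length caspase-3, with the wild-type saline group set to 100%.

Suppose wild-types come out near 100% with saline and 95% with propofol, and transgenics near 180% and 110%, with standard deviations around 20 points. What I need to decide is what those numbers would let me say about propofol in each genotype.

Every group receives isoflurane, so the 100% reference represents anaesthetised wild-type cortex. If that signal were only normal developmental caspase-3 cleavage, propofol would have no induced activation to reduce. For this to explain the wild-type result, however, the exposure would have to be nearly ineffective. Six hours of 1.4% isoflurane at six days of age is a substantial exposure near peak vulnerability, of the kind well established to activate cortical caspase-3, and cleavage should be evident by its end. A background-only signal is therefore unlikely. Unexposed littermates would be needed to state what fraction of the induced activation was prevented, but not to compare propofol with saline under isoflurane.

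A second consideration is that 200 mg/kg propofol can itself promote neonatal apoptosis and deepen respiratory depression. These effects could offset some protection, so the comparison measures the net effect of adding this dose. They would tend to raise cleavage, making them a poor explanation for a large fall in transgenics.

With eight mice per group and standard deviations near 20, each treatment difference has a standard error of about 10 points. The wild-type reduction is 5 points, with a rough 95% interval from a 26-point decrease to a 16-point increase. The transgenic reduction is 70 points, with an interval of roughly 49 to 91. The 65-point difference between these effects has a standard error near 14, supporting a genotype-by-treatment interaction.

The numbers would thus show that propofol lowers cortical caspase-3 activation in isoflurane-exposed transgenic neonates by about 40%, to near the level in exposed wild-types. In wild-types it has no detectable net effect, although a modest benefit remains possible. This supports protection in the transgenics on this marker, at this dose and time, without establishing a return to unexposed levels or lasting neuronal survival.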